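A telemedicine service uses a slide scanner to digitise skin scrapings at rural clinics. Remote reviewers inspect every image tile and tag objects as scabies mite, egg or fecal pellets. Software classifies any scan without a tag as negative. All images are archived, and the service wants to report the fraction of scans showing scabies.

Scraping cuts mites apart and hatching leaves empty, broken shells, so a specimen can show scabies without containing one whole mite or egg.

**1. Why does inspecting every tile not guarantee a full count?**

The damage happens before imaging, and reviewers tag what their labels describe. A stray leg may be perfectly in focus and still go untagged, leaving the scan classified as negative.

**2. What should the service do?**

It should create two more tags, each with example images. One covers mite fragments, meaning loose legs, pieces with mouthparts and body pieces without them. The other covers shell fragments, meaning hinged halves, lone halves, slivers and scraps. Reviewers then revisit the archive, referring slivers and scraps to a colleague because they mimic artefacts. Positivity is the number of scans with any accepted tag divided by the number reviewed.

**3. Could a standard adjustment replace that review?**

No. The missed share might reach a third of positives, but that rough guide rests on sparse evidence and may not transfer to scans. Reporting three-tag and five-tag positivity side by side reveals the service's own shortfall.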